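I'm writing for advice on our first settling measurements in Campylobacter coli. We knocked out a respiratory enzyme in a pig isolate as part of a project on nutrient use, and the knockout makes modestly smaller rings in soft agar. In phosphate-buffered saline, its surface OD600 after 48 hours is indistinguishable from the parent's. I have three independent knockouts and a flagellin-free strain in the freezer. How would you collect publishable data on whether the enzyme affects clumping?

Cells with partly impaired flagella can settle normally in one liquid and lag behind their parent in another. In the related C. jejuni, phosphate-buffered saline (PBS) and plain Mueller-Hinton (MH) broth can both hide a defect that shows in MH broth with 0.002% Tween-20 at 24 hours. Waiting 48 hours can erase the difference as well, so your present result leaves the question open.

The basis for this is thin even in C. jejuni, and I cannot promise that it carries over to C. coli. I would find out as follows.

1. Revive the parent, the flagellin-free strain and all three knockouts, so that phase variation in one clone cannot fool you. Collect overnight growth from MH agar.
2. Bring each to an OD600 of 1.0 in MH broth, and put 5 mL into each of three glass tubes with 10 µL of 1% Tween-20. For the pilot, make matching sets in PBS and unsupplemented broth.
3. Pipette off the top 1 mL right away and record its OD600, using the corresponding medium as the blank.
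4. Put the remaining 4 mL where nobody will bump it, in air at room temperature.
5. Gently draw the top 1 mL at 24 hours for your main comparison, and do so again at 48 hours.
6. Convert each reading to percent autoagglutination with 100 × (initial OD − later OD) / initial OD.

Check that the parent sinks and the flagellin-free strain stays suspended, then look for knockouts between them. Good separation of those controls alone does not prove sensitivity to a mild defect. Should parent and knockouts both clear within a day, prepare separate tubes for earlier readings.

After the pilot, lock the protocol and rerun it with new cultures, listing every medium in your paper. Restore the gene to test causation, count flagella by electron microscopy, and measure swimming in 0.4% MH agar, since that result also depends on the medium.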